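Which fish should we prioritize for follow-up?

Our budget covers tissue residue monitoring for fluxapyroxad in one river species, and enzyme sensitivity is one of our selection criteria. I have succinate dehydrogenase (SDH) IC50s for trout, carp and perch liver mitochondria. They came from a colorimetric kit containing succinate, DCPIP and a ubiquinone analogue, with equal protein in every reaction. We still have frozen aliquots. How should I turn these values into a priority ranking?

Best answer: Kit IC50s arise while added quinone competes with fluxapyroxad for its binding site. That can inflate each species' value differently and scramble your ranking, so remeasure first. Match the aliquots for uninhibited SDH activity, add no quinone, and titrate against succinate:cytochrome c reductase at 550 nm, with cyanide preventing reoxidation. For each fish, also titrate glycerol-3-phosphate:cytochrome c reductase, which shares endogenous quinone and complex III but skips SDH. If it needs far more fungicide, rank by the succinate IC50s, lowest first. Otherwise, complex III may contribute. Whole-fish vulnerability also depends on uptake and metabolism.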